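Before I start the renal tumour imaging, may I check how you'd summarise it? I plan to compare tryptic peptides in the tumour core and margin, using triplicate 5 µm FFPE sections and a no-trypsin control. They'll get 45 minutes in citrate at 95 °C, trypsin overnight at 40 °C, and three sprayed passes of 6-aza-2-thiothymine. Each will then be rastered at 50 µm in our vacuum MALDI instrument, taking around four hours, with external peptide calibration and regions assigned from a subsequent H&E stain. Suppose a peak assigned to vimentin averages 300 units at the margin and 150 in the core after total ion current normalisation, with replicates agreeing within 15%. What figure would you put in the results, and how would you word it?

Trypsin releases peptides in place, and the matrix crystallises with them so that each pixel reports their relative abundance. The matrix therefore has to last the whole raster, which makes me think about sublimation, since losing it would dim the later pixels. That mainly troubles volatile matrices such as dihydroxyacetophenone, though. ATT is a polar, strongly hydrogen-bonded solid that should hold up well for four hours in vacuum. To invent your difference, its loss would have to halve this peak relative to the total ion current, and do so in the core of all three sections. Normalisation largely cancels modest overall fading, so I'm comfortable with the comparison.

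I'd report a twofold difference, which is well beyond your replicate spread. Assuming the peak is absent without trypsin, I'd write: "The tryptic peptide at m/z [value], assigned to vimentin, showed 2.0-fold higher mean TIC-normalised intensity at the tumour margin than in the core (300 versus 150 arbitrary units; three replicate sections agreeing within 15%)."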